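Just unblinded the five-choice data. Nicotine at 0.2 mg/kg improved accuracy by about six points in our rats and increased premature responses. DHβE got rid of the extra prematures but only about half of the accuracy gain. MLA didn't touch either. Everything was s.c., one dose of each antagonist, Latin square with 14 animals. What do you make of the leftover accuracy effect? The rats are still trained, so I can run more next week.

My best bet is incomplete block by that single DHβE dose. The accuracy gain may need less receptor activation than the prematures do, so partial blockade could remove one and only dent the other. However, the remainder is only about three points, which could be noise with 14 rats. Check the paired confidence intervals for the combination against both vehicle and nicotine.

Next week, I'd start a six-condition Latin square: vehicle, nicotine, nicotine plus your original DHβE dose, nicotine plus two to three times that dose if tolerated, nicotine plus mecamylamine at 1 mg/kg s.c., and the higher DHβE dose alone. Keep your pretreatment timing and leave at least two days between doses, so allow about three weeks.

If more DHβE removes the remainder, β2-containing receptors are a sufficient explanation. If only mecamylamine does, consider less DHβE-sensitive receptors such as α3β4. If neither removes it, check for baseline drift and order effects. I wouldn't exclude α7, since systemic MLA works in some settings but can leave most brain receptors free. The follow-up would be DHβE plus an α7 blocker with better brain penetration, such as the silent agonist NS-6740, after checking brain occupancy at your dose in separate rats.

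Before dosing, look at omissions and latencies, because accuracy can rise when rats skip trials they would have got wrong. If baseline accuracy exceeds about 85%, shortening the stimulus will give you more room to resolve partial effects.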